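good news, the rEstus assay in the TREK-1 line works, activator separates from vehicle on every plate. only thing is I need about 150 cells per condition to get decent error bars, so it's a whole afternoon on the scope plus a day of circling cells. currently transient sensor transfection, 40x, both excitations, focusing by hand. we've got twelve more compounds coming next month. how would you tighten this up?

I'd automate the circling first, measuring only the membrane, and start a stable sensor line this week. Needing 150 cells isn't alarming, since resting potential varies between cells, but whole-cell outlines may be adding scatter. Internal sensor can be bright at 400 while nearly invisible at 480, making cells read too depolarized by varying amounts that an untransfected blank can't remove.

Run Cellpose on your existing 480 images, turn each outline into a narrow membrane band, drop stretches touching internal spots at 400, and apply it to both background-subtracted channels. Reject dim, saturated and rounded cells by fixed rules. Keep the brightness cutoff permissive, because 480 brightness depends on voltage and a strict one would favor hyperpolarized cells. If it reproduces the activator effect on a plate you circled by hand, your day becomes a few minutes of checking overlays. Compare the scatter too, to see whether bands let you use fewer cells.

For the line, use lentivirus or piggyBac with a different selection marker from TREK-1, and sort a moderately expressing pool. Allow two to three weeks, then recheck the activator response. Nearly every cell in each field should now be usable. If it isn't ready, transients will still work with the new analysis.

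On the scope, try a 20x objective with an NA around 0.75, which gives four times the area, provided it still separates the rim from internal spots. Keep both excitations, as the ratio is what makes wells comparable, and recalibrate with the new optics and mask if you report millivolts. Use saved positions and autofocus if you have them. Otherwise, focus once per well in transmitted light and take two or three neighboring fields.

Twelve compounds in triplicate, plus six wells each of vehicle and reference activator, fit within the inner 60 wells of a glass-bottom 96-well plate. Run that on three days, matching incubation time and temperature, since TREK-1 is heat sensitive. Summarize by well and use days as replicates. Subsample your reanalyzed data first, as 50 cells per well may be plenty. Check hits in sensor-free cells for fluorescence and in cells lacking TREK-1 for specificity.

If the list grows much longer, try flow cytometry with 405 and 488 nm excitation and green detection for both, provided the activator response survives detachment. It can't exclude internal sensor, so confirm hits by imaging.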